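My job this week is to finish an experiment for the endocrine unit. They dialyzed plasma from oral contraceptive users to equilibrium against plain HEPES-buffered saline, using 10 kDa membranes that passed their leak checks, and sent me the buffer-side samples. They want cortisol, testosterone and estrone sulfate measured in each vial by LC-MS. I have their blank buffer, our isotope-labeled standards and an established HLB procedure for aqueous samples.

Seeing steroids and a sulfate on a plasma project makes me think about carrier proteins. When I need totals from whole plasma, hormone attached to those proteins can be lost as they precipitate, and a quarter of an hour with proteinase K beforehand is worthwhile.

What I actually have, though, is the buffer side of an intact membrane. Albumin and the hormone-binding globulins stayed in the other chamber. However abundant they were in these donors, they cannot trap anything in my vials. That leaves me nothing to digest, and no need to make a pellet at all.

The standard aqueous extraction is the right choice. I'll make calibrators in their blank buffer, add labeled standards to everything, and load straight onto conditioned HLB before washing and eluting as we normally do. The curve must reach low enough, since dialysates hold only a small share of the circulating hormone. On the report I'll label the values as dialysate concentrations, which reflect free hormone, so nobody mistakes them for plasma totals.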